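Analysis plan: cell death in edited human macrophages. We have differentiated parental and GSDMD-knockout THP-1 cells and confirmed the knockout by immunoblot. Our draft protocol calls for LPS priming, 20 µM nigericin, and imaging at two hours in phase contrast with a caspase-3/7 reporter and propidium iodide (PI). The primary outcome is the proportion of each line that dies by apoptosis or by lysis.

The trigger for shape scoring will change to 5 mM ATP, subject to a pilot. Nigericin can make GSDMD-deficient mouse macrophages look necrotic while apoptotic caspases are active, probably through its own osmotic effects. That could reverse our primary outcome. Because results differ among laboratories and may not transfer to THP-1 cells, the pilot will compare both triggers against caspase-3 and caspase-8 cleavage.

We will load the reporter and PI two hours before stimulation, record a baseline, and image from ATP addition onward, every few minutes for more than two hours. Reporter positivity alone will not define apoptosis, since pyroptotic cells also turn positive. Each cell will instead receive a lag, defined as PI onset minus reporter onset. The spread of parental lags will define simultaneity.

Shrinkage and fragmentation with a clearly positive lag will count as apoptosis, even if lysis follows. Swelling with simultaneous signals will count as primary lysis. Conflicts will be reported as ambiguous. Wells given ATP and an NLRP3 inhibitor will reveal NLRP3-independent shape changes, and transient blebbing will not count as death.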